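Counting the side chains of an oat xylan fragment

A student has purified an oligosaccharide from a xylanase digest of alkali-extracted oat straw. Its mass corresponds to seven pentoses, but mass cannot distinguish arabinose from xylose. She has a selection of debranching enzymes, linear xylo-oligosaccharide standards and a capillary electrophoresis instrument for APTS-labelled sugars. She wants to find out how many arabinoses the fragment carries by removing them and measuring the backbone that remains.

The natural choice is an excess of GH62 arabinofuranosidase, since it cleaves the α-1,3 linkage common in grass xylan. Used alone, however, it can undercount. A single arabinose can resist GH62 when the next xylose also bears arabinose or glucuronic acid, possibly through steric hindrance. This resistance can outlast a full day with ample enzyme, whereas GH51 still removes the residue. Proceed as follows.

1. List the candidate structures. For every side chain, record its linkage, any capping sugar and, above all, whether either neighbouring xylose is substituted.
2. Predict each digest. GH62 should remove isolated, uncapped arabinose. For crowded arabinose, expect an unmoved peak and little free sugar, unless your enzyme is known to tolerate neighbours.
3. Treat one aliquot with GH62 and another with GH51, leaving a third undigested. Give each enzyme a control substrate with isolated arabinose, so that inactivity cannot pass for resistance.
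4. Compare the traces with the undigested one. Branched sugars do not migrate by residue count, so look for a shift. Cleavage by both enzymes suggests isolated arabinose, and cleavage by GH51 alone suggests crowding.
5. If neither acts, arabinose may be absent or capped. Try a GH3 xylosidase known to remove xylose caps, bearing in mind that crowding might hinder it too.
6. Match the fully debranched product to a linear standard. Here, xylopentaose would imply two arabinoses, provided that no cap was removed. Establish their positions and linkages by tandem mass spectrometry or NMR.

These expectations rest on limited, qualitative evidence from short, alkali-treated grass fragments, and results differ between laboratories. They are not established for whole enzyme families, polymers, doubly substituted xyloses, or acetylated or feruloylated material. Check your own enzymes on known isolated and adjacent substitutions before interpreting an unknown.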